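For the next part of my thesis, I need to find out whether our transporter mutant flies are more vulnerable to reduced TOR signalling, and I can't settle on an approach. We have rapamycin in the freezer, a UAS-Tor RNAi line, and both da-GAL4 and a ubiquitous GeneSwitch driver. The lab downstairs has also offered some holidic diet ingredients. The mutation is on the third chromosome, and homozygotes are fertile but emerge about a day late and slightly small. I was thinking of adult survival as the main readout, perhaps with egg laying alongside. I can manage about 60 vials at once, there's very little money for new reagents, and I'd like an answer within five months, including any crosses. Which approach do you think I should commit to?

Commit to rapamycin in adults. It needs no stock building, gives you a dose response, and starts after the developmental delay. RNAi with da-GAL4 risks larval lethality, GeneSwitch requires crossing both components into the mutant background, and holidic diets affect much more than TOR.

1. Spend the first month expanding stocks and piloting 0, 10, 50, 200 and 400 µM rapamycin, added to cooled food with equal ethanol throughout. Egg laying responds within a week and will identify useful doses. Check intake with blue dye, since mutants may eat differently.
2. Use a background-matched control, collect by each genotype's own eclosion date, and allow two days for mating.
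3. Set up two genotypes on vehicle, a low dose and a high dose, with ten vials of 15 females each. That fills your 60 vials. Flip and score three times weekly, allowing three months, and count eggs weekly for the first three weeks.
4. Test the genotype by dose interaction, accounting for vial, so baseline sickliness isn't mistaken for sensitivity.

Rapamycin often extends lifespan, so vulnerability could appear as reduced benefit or outright harm. Reduced benefit alone is ambiguous, which is why I'd give egg laying equal weight and borrow antibody for a phospho-S6K blot if possible. Keep GeneSwitch RNAi for later confirmation, or as the fallback if the drug barely affects your controls.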